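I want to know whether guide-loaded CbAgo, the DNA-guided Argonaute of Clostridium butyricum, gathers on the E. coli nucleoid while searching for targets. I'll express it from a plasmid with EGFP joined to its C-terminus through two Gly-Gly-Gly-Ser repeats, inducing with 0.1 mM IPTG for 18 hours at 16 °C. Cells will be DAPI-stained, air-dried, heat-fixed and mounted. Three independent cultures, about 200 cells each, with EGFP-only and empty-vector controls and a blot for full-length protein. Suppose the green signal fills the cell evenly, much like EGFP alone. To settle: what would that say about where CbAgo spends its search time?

Your comparison assumes that the fusion is guide-loaded CbAgo that happens to glow, so the tag's position deserves a close look. In Argonautes of this type, the C-terminus folds into the pocket between the MID and PIWI domains. There its free carboxylate helps coordinate the metal ion that anchors the guide's 5′ phosphate. Fusing anything to that residue turns the carboxylate into a peptide bond and forces extra chain into a buried site, which a flexible linker cannot remedy. Guide loading is therefore likely to be severely impaired, and even a mostly unloaded population would swamp any searching molecules.

Your controls would miss this. The blot shows that the protein is full length, and EGFP alone shows what free diffusion looks like, but an intact fusion without a guide could pass the first check and resemble the second.

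Air-drying and heat fixation could also blur the nucleoid and damage EGFP. That is a smaller concern, since DAPI will show whether the nucleoid remains distinguishable from the cytoplasm, but live imaging on agarose pads would avoid it.

An even green signal would therefore tell you essentially nothing about where guide-loaded CbAgo searches. The likeliest explanation is that you are imaging a protein that cannot load properly. Move EGFP to the N-terminus and leave the native C-terminus free. Then check that the fusion co-purifies with small DNA guides and cleaves a matching target comparably to untagged CbAgo. Image it at the lowest workable expression, so that excess unloaded protein does not mask enrichment, alongside a guide-binding pocket mutant.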